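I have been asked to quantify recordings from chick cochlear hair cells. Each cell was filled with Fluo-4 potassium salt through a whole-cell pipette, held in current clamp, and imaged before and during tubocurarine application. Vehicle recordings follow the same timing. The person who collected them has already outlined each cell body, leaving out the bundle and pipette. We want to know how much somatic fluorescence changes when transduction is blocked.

A hasty decision to crop these outlines would discard good signal and report part of the soma as though it were the whole. Cropping matters when hair cells are loaded with Fluo-4 AM. The ester crosses membranes and appears to become trapped in organelles beneath the cuticular plate, where it stays bright after transduction stops. In that case I would measure only the lower half of the cell, because the constant apical signal makes a real decrease look smaller.

These cells received the salt through a pipette. That form is charged and does not readily cross membranes, so the route by which the ester gets into organelles is absent. I can use the existing outlines.

I will take the mean intensity of each cell body, subtract nearby background, and divide the value during the drug by that cell's baseline. The vehicle recordings get the same calculation, which will show any drift from bleaching or continued filling. After the usual checks for saturation and damaged cells, I will report the relative change in whole-soma fluorescence.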